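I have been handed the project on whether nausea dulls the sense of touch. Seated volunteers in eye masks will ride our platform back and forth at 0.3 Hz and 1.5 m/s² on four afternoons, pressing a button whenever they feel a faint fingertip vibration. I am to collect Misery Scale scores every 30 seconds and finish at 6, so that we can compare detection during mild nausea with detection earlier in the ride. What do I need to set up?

My first need is a vomiting plan. It is tempting to read 6 as four steps short of trouble, but over several rides like these, about one person in four retches or vomits at least once within half a minute of saying it. Frequent ratings don't remove that risk, and scores can sit level before the jump. That fraction applies to young, mostly male, fairly susceptible people, so mine could differ.

I'll put vomiting in the consent form, clip a bag by the free hand, and keep cleaning supplies beside the platform. Lacking a firm rate per ride, I'll generously schedule cleanup time for a quarter of them.

In the pilot, I'll teach that 6 is the first mild nausea, provide a separate stop switch, and ask for a yes or no on nausea with each score. After watching for five minutes, I'll ask when it began and how strong it was at the stop, and retrain anyone reporting late.

Stopping at 4 or 5 might help, but it would cost me the very comparison I need. I'll keep 6 and waterproof the vibration device.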